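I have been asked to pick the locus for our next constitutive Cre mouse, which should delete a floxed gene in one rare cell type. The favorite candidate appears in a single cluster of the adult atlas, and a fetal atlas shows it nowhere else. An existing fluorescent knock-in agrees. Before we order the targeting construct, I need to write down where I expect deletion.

All my evidence describes expression at the moment of sampling. Deletion will also occur wherever an ancestor of a cell made enough Cre, and the earliest ancestors predate both atlases. Tnfrsf17 (BCMA) shows how large the error can be. Its direct reporter marks only antibody-secreting cells, yet its constitutive Cre labels the entire mouse. The likely cause, inferred from separate transcriptomes, is a burst at the 4- to 8-cell stages.

So I will first look up my candidate in oocytes, zygotes, 2-, 4- and 8-cell embryos, morulae, blastocysts, and implanting and early post-implantation embryos. I will keep them separate, since averaging could bury a burst and a negative blastocyst clears nothing.

If I find transcripts, I will plan for widespread or mosaic deletion and propose CreERT2, induced in adults, with uninduced controls. No expression threshold is known, so either way I will test the first reporter litter, comparing blood and unrelated organs with those of Cre-negative reporter littermates before we expand the colony.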